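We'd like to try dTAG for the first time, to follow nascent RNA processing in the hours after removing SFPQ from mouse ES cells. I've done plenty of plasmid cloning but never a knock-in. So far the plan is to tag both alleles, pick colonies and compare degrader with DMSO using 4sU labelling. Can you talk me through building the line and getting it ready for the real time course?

Your plan suits SFPQ, which is essential, and the main risk is that the tag impairs it before you add degrader. I'd start with an N-terminal FKBP12 F36V tag, since the nuclear localisation signal sits at the extreme C terminus. Build two donors carrying a fluorescent protein, P2A, 2xHA, the degron and a flexible linker, in frame with SFPQ and flanked by 500 to 800 bp arms. Use two colours to enrich for biallelic editing. Choose two or three guides cutting within about 15 bp of the start codon, and disrupt their sites in the donors.

Transfect low-passage cells with one Cas9 guide plasmid and both donors, using about 2.5 µg total DNA per well of a six-well plate. Sort double positives after five to seven days, plate sparsely and pick 48 colonies about a week later. Two drug markers work if sorting is awkward.

Screen both junctions with primers outside the arms, confirm loss of the untagged allele and sequence the products. An SFPQ western should show only the larger protein, near parental levels. Keep two or three clones, freeze early, and check karyotype, mycoplasma, growth, OCT4 and nuclear localisation. If protein is low or the cells struggle, try another linker or the other terminus.

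Next, test dTAG-13 or dTAGV-1 at 50, 150 and 500 nM, blotting at 0.5, 1, 2 and 4 hours. Choose the lowest dose giving over 90 percent loss quickly. Lyse whole cells in SDS, because mild extraction can leave SFPQ in the pellet and exaggerate depletion.

For the real experiment, start with 0, 1, 2, 4 and 6 hours in triplicate, adding 500 µM 4sU for the final ten minutes and lysing directly in TRIzol. Include matched DMSO and parental cells with and without degrader, which reveal drug and tag effects. Add labelled fly RNA in proportion to cell number to detect global changes, and avoid poly(A) selection. Pilot the enrichment with an unlabelled control first, and allow about three months overall.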